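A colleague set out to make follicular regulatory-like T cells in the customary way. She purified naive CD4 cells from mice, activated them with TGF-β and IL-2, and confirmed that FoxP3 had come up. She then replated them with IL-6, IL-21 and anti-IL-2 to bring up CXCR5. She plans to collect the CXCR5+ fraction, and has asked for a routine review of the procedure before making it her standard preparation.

TGF-β given at activation induces CXCR5 as well as FoxP3 in naive mouse CD4 cells, and the IL-2 they make themselves is compatible with both. Her procedure disturbs this twice. Supplementary IL-2 holds CXCR5 down in the first stage, and the second-stage additions undermine FoxP3. Her early FoxP3 stain is therefore no guarantee, and most of the collected cells will probably lack it. Tregs taken from immunised mice tolerate IL-6 and IL-21, but hers were induced in culture.

I recommend a single stage. She should coat flat-bottom 96-plate wells with 2 µg/mL each of anti-CD3 and anti-CD28, and seed 4×10⁴ cells in 200 µL complete RPMI. The only supplements, given at once, should be TGF-β at a starting dose of 5 ng/mL and anti-IFN-γ and anti-IL-4 at 10 µg/mL each.

On day 3.5, she can expect some 40% to show both markers. Only one laboratory's cultures support that yield, so she should verify it with intracellular FoxP3 staining at harvest. Any induced Tregs she has left can be replated with the same three supplements.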